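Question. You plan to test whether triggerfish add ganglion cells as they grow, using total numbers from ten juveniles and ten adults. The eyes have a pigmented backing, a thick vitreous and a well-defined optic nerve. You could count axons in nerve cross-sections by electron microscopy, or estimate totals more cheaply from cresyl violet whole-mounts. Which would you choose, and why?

Model answer. One method requires a reagent to travel through overlying material before anything can be counted. Targets that a reagent fails to reach are scored as absent, most often where access is worst. Similarly, a chemical aimed at the inner face of a membrane transporter can seem only partly effective because too little enters the cell.

Here the reagent is the stain, and its probable obstacle is leftover vitreous. Whole-mount totals could fall short, and if adult eyes clean less well, real growth could be hidden. I would choose the nerve sections, which expose the axons directly.

Any whole-mounts used alongside them need care. Thick vitreous can cling hardest along the central horizontal meridian, weakening the stain where ganglion cells are densest. A continuous streak may then look patchy, with a peak two to three times too low, although peripheral counts are normal. I would collect spare retinas, clear the gel without scraping the cells, and compare meridian with periphery after staining. Faint areas are missing data, so if they overlap the streak I would prepare another retina before reporting a total or a map.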